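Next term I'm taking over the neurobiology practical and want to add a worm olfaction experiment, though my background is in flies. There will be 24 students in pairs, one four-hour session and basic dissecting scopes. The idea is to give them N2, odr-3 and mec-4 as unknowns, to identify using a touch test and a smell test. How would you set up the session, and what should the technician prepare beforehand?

I'd have each pair start the smell assays first, then do touch tests while those run. N2 passes both, mec-4 fails gentle body touch, and odr-3 responds to body touch but is poorly attracted to the odor. Use isoamyl alcohol at 1:100 in ethanol, which is strong enough to forgive beginners. The scoring will be familiar from a fly T-maze.

Allow 30 minutes for briefing, 45 for practice and setup, 60 for the assay, 45 for counting and 30 for pooling results, leaving 30 spare. Each pair runs two plates per coded strain. They put about 100 washed worms in the center, add 1 µl of odor and 1 µl of ethanol at opposite marks, wick away the droplet and close the lid. Demonstrate the wicking, since worms trapped in liquid go nowhere. The index is worms at odor minus worms at control, divided by the total at the two spots, so stragglers don't drag it down.

For touch, students stroke an eyelash across the body just behind the pharynx and score reversals in ten worms per strain. Have them practice on labeled N2, because mec-4 still responds to a hard prod, and avoid the nose, where odr-3 is also defective.

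The technician should order strains and OP50 food bacteria from the Caenorhabditis Genetics Center six weeks ahead. Two days before class, pour about 90 unseeded 9 cm plates (2% agar, 5 mM potassium phosphate at pH 6, and 1 mM each of calcium chloride and magnesium sulfate). Start synchronized larvae three days ahead at 20°C, aiming for 5,000 well-fed adults per strain, plus a small seeded plate of each per pair. Glue eyelashes to toothpicks. On the day, dilute the odor, wash the worms three times during your briefing, and spot 1 µl of 1 M sodium azide on both marks to trap arrivals, so students never handle the toxic stock.

Rehearse once with the classroom scopes, which need light from below, and photograph the finished plates as backup data. Washed mec-4 worms clump for about 15 minutes, which may matter little with odor this strong. If they score low in rehearsal, let all strains disperse for 15 minutes after wicking, then add odor, and have the technician hold the azide until 5 minutes after that. Move most of the briefing and practice into the assay period so plates can run just over 2 hours.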